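Why would a sugar-bearing peptide go missing from a mass spectrometry search? Today's reading explains that nucleic acids purify alongside chondroitin sulfate chains and inhibit the enzyme meant to shorten them. The remnants stay too long to match the search, unless a nuclease is used first. So an apparent absence can really be a reaction stalled by something else in the preparation.

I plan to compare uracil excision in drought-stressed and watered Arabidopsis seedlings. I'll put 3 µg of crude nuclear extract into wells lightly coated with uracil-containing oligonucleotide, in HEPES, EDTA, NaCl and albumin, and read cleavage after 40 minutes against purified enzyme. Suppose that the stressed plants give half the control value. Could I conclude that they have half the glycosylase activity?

Like the sugar analyst, I'd be trusting an enzyme to work freely among co-extracted substances that might restrain it. Uracil removal stands where chain shortening stood, and nuclear DNA-binding proteins are my candidates for the inhibitor. If drought increases their share of the extract, less substrate might be exposed, and I'd report a loss of enzyme activity that never occurred. I can't digest these proteins away without risking my own enzyme, so I must divert them.

I couldn't draw that conclusion yet. Without competitor DNA, cultured-cell extracts give poor cleavage that diminishes past roughly 0.5 µg per well, probably through covering of the substrate. Competitor restores proportionality there, but plants need checking.

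I'll include herring sperm DNA in samples and standards, starting at 1 µg/ml and titrating at my top load. I'll also follow each extract with excess purified glycosylase before alkali. If the substrate is accessible, cleavage should equal that in wells given purified enzyme alone. Then I'll compare the plants only over loads where both give activity proportional to protein.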